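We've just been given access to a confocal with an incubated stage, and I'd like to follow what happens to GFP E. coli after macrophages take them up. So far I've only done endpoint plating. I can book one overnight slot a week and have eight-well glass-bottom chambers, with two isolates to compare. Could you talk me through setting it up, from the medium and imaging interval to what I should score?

I'd use the first slot as a pilot to find imaging conditions that leave the cells healthy. Seed about 30,000 to 50,000 macrophages per well, aiming for 60% confluence, in phenol red-free medium with your usual serum and no pen/strep. Use 37°C, humidity and 5% CO2, or 20 to 25 mM HEPES if there is no gas. Warm the stage for two hours and let the slide settle on it for 30 minutes, as thermal drift ruins many first attempts.

Give each isolate three wells and leave two uninfected. Check beforehand that both are similarly bright and keep GFP without selection. Infect at an MOI of 5 to 10 for 30 minutes, wash, apply gentamicin at 100 µg/mL for an hour, then image in 10 to 20 µg/mL, provided both are susceptible. This misses uptake itself, which needs a separate short movie at 30 to 60 second intervals.

Overnight, take three or four fields per well every 10 to 15 minutes, using a 40x or 63x objective, hardware autofocus and five to seven slices about 1.5 µm apart. Collect GFP at the lowest usable laser power, plus transmitted light and a far-red death dye such as DRAQ7. Skip Hoechst, which is phototoxic with repeated imaging. Image one well per isolate only at the start and end to check for light damage.

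Score the percentage of cells infected and their starting load, then track 50 to 100 infected cells per isolate. Classify each load as cleared, stable, expanding or released, and record when it changes and whether the macrophage dies or detaches. Use integrated fluorescence once bacteria become uncountable. Dead bacteria can stay green and acid dims GFP, so visible division is your best evidence of viability, and parallel plating at 2 hours and the end is worth keeping.

Check abrupt losses for ejection, since dying macrophages can release live bacteria into the gentamicin, which looks like clearance on plating. If the isolates differ in this, wash parallel wells twice, give them two hours without antibiotic, then plate supernatant and lysate to get the fraction released. Shorten that window if timed colony counts of macrophage-free supernatant show growth.

Run both isolates together on three nights, swapping well positions, and treat each night as one replicate.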